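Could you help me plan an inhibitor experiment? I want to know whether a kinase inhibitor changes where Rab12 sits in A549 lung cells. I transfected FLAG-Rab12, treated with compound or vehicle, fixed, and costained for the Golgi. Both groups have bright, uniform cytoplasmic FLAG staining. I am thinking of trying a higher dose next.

Fixative retains soluble Rab12 along with the membrane-bound form. After overexpression, the soluble form can drown out the Golgi with either terminus tagged, so your groups could look alike even if their membranes differ.

Keep the dose and drain the cytosol before fixation. Chill a buffer of 110 mM potassium acetate, 2 mM magnesium acetate and 20 mM HEPES, pH 7.2. After drug treatment, rinse the living cells twice with it, then apply it with 40 µg/mL digitonin for 5 minutes on ice. Follow with one rinse, 5 minutes in fivefold buffer, and another normal-strength rinse. Only then should you fix and stain.

Pilot this on vehicle-treated cells, because the recipe rests on qualitative HeLa images and not every lab gets the same outcome. Include unextracted and untransfected samples, and confirm that soluble GFP washes out without the Golgi deforming. If FLAG disappears too, use normal-strength buffer throughout.

Then process both groups together. Describe any difference as a change in extraction-resistant Rab12, since you cannot infer the bound fraction in living cells.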